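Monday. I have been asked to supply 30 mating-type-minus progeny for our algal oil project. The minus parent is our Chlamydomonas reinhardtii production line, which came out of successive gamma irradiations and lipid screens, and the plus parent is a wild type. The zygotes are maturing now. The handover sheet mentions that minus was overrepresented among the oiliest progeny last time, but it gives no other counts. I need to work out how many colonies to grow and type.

The usual calculation would be to double 30 and add a few spares, but that assumes both mating types survive equally well. Our line has been irradiated repeatedly and may carry translocations or damaging mutations. If these kill meiotic products and are linked to mating type, the colonies will already be skewed before I touch them. Picking blindly cannot bring back the dead ones.

The handover remark does not help me either. Minus could be commoner among oily progeny than among the rest and still be rare overall.

So I will first type 80 viable progeny from these parents, ignoring oil content and including slow growers. Their minus fraction is my p. The average requirement is 30/p, and for about 95% assurance I need the smallest n with np − 1.645√(np(1−p)) ≥ 29.5. If p were 0.30, that would mean 127 typed isolates. I will repeat the calculation at the lower confidence limit and divide by the proportion of picks that establish. The ratio may prove even, but I need the count to know.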